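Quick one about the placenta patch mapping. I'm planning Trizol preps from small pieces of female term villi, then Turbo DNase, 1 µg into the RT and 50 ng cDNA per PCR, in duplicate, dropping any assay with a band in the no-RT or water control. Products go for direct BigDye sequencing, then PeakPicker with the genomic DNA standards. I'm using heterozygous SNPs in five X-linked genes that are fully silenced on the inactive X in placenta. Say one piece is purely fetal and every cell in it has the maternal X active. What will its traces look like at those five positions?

The inactive paternal X is still there in the DNA, so genomic carryover from the Trizol prep is the obvious way a second allele could appear and make a fully skewed piece look mixed. To do that, though, DNA would have to supply a sizeable share of the amplifiable template. You're treating with Turbo DNase, and any residue abundant enough to compete with 50 ng of cDNA should give a no-RT band, which removes that assay. The water control covers contaminated reagents in the same way. With purely fetal tissue and genes that are fully silenced, there's no appreciable source of paternal transcript either.

So you'll see a single peak at each of the five SNPs in the cDNA traces, and it will be the base inherited from the mother. The duplicates should agree. Genomic DNA from the same placenta will show two overlapping peaks at each position, often of unequal height because of sequence-dependent terminator incorporation, which is what the PeakPicker normalisation corrects for.

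After normalisation, all five genes should read at or near 100:0. Baseline noise may register as roughly a few percent of the other allele, nowhere near the clear double peak of a balanced mixture. You'd score the piece as completely skewed, consistent with it lying within one patch. Naming the expressed allele as maternal just takes a parental genotype that is informative at one or more of the SNPs.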